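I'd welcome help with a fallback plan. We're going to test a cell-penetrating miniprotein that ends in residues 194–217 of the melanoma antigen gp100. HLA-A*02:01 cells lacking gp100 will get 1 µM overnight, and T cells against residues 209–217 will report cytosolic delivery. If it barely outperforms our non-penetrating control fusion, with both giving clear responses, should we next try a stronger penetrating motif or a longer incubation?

Consider first what a responding control would imply: your test for being inside might also accept material that stayed outside. Such tests overstate entry and bury real differences under background. People who purify virus shells face this when unpackaged cellular RNA travels in the same fraction and is taken for the shells' contents.

Both your proteins finish exactly where the epitope does. With a pp65 epitope on an antibody, that arrangement loads surface MHC-I without uptake. I suspect the same here, and it could make you discard a good carrier. Pulse cells for 3 hours at 4 °C, then wash and lightly fix them before adding T cells, so that bound protein can't enter on warming. A response would point to external loading.

In that event, change the epitope's flank before the motif or timing. Continue native gp100 for 13–16 residues, to about 230–233. The extension should block loading from outside, but it must be long enough for processing, which means at least seven residues for pp65. Your threshold may differ, so try several lengths at 0.2–1 µM. Keep the best one that works after 18 hours at 37 °C, is silent in the cold, and gives only background on your non-penetrating carrier.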